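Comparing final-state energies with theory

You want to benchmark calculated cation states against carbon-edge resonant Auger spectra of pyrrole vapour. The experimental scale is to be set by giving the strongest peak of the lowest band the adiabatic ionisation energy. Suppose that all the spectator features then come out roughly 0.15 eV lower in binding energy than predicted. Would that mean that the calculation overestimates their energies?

Most people would first shift the calculated spectrum, but the offset could be experimental. On this resonance, pyrrole's first vibrational origin can become unrecognisable. Substituting an excited peak raises kinetic energies and lowers binding energies.

Superimpose resonant data and data from several eV lower, using identical settings and calibrated photon energies, with no peak matching. Retain the origin if it is recognisable. If not, try the much less altered second band's 9.2 eV maximum, confirming that it stays measurable and stationary. Recalibrate on a reference that passes, then judge the calculation by whatever offset remains.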